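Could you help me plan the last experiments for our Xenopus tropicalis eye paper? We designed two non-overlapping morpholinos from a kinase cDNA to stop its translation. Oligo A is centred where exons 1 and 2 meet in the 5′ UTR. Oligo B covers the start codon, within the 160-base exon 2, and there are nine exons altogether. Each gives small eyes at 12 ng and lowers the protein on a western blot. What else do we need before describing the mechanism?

Morpholinos can bind a transcript before it is spliced, so lost protein need not mean blocked translation. A could cause retention of intron 1 with only about 12 bases paired, though support for that effect is sparse. B could cause skipping of exon 2 despite covering the start codon.

1. Confirm both positions in the genome, counting A's uninterrupted matches on either side.
2. Above all, run RT-PCR for each oligo at 12 ng. Amplify exons 1 to 2 for a product enlarged by the intron, and exons 1 to 3 for one shortened by 160 bases. Include an intronic primer if the intron is large.
3. Accept an upper band only when it is DNase-resistant, dependent on reverse transcriptase and increased over control-injected clutchmates. Sequence new products and inspect them for premature stops.
4. Normalise the remaining correct message to a reference transcript, as degradation can mask mis-splicing.
5. Examine splicing of the closest paralogues.

Agreement between your oligos supports the kinase's role in the eye, but leaves the mechanism open until these results are in.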